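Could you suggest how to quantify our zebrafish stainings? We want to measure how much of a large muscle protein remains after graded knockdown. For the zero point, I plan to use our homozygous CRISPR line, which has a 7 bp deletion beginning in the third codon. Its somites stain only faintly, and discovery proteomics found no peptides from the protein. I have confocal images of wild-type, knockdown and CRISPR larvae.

That zero could make every value too low. Early frameshifts can leave up to roughly 10% of normal protein, probably through downstream initiation, even past many out-of-frame ATGs. Discovery proteomics can miss it. The figure rests on one protein, so measure yours.

Make an independent gene deletion, check the locus, and confirm that the transcript is gone. Stain wild-type (W), frameshift (M) and deletion (N) larvae together, then calculate the residual fraction from mean unsaturated intensities as (M − N)/(W − N). Until then, subtract only a no-primary control and treat the faint staining as possibly real.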